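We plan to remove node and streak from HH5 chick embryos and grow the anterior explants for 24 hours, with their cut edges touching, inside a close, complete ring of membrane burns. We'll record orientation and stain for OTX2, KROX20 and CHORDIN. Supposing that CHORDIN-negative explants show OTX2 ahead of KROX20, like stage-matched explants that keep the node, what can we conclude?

Marker order in cut tissue can be deceptive, since loose pieces may be rearranged as they grow. In this preparation, an open slot and room to spread allow the neural halves to collide and protrude backwards, often putting OTX2 behind KROX20.

Your mounting provides neither the opening nor the room. Touching edges within a tight barrier are the conditions under which the midline heals and orientation is preserved, so you can take the order at face value.

Conclude that the node is dispensable for coarse front-to-back brain patterning after the time of excision. Run the experiment as described, and state the stage in your claim, since the node may have contributed before you removed it.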